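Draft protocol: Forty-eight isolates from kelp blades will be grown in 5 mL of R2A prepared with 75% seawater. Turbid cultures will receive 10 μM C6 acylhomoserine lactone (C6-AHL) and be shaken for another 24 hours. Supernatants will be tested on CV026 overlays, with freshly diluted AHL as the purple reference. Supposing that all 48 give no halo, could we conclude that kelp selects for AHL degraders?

Comments: The samples differ from the reference in two ways, since they have met both cells and a day's exposure to medium. When success means a vanished signal, any loss from that second exposure is credited to the cells. An ingredient common to every tube can thus make every tube positive.

Forty-eight blank wells would therefore say nothing about kelp. Even sterile R2A or casamino acids medium made with seawater can leave CV026 with no response to 10 μM C6-AHL. The mechanism has not been established, so buffering the broth is not an assured cure. Please separate growth from incubation:

1. Confirm that AHL incubated in cell-free phosphate-buffered saline (PBS) gives a strong halo.
2. Grow the isolates as drafted, pellet 0.5 mL of each, remove all the medium, and wash once in PBS.
3. Resuspend in 0.5 mL of PBS containing 10 μM C6-AHL.
4. Shake at 30°C for up to 24 hours, beside cell-free PBS with and without AHL.
5. Score halo loss only if the final pH is below 7.5 and the incubated AHL control is clearly purple.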